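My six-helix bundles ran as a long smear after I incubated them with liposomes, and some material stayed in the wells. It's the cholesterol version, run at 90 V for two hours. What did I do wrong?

Possibly nothing. Liposomes barely enter agarose, so bound bundles stay in the wells, and any that detach during the run can smear. The other main suspect is cholesterol making the bundles clump, followed by overheating.

Run plain and cholesterol bundles, each with and without liposomes. If only the cholesterol plus liposome lane is held back, that's binding. Detergent should release it, so include a duplicate with 0.1% SDS.

If cholesterol bundles smear alone, use fewer anchors or add them just before use. If plain bundles smear alone too, try 60 V in an ice bath with fresh buffer before questioning the folding.

If liposomes also hold back plain bundles, magnesium may be bridging DNA to lipid. Exchange bundles and liposomes into magnesium-free buffer with 500 mM NaCl, and run cold with magnesium-free 0.5× TAE as gel and running buffer. This doesn't work everywhere, so check that plain bundles now run freely and still look folded by AFM.

Score binding by loss of the free band, and switch to gradient flotation if that stays ambiguous.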